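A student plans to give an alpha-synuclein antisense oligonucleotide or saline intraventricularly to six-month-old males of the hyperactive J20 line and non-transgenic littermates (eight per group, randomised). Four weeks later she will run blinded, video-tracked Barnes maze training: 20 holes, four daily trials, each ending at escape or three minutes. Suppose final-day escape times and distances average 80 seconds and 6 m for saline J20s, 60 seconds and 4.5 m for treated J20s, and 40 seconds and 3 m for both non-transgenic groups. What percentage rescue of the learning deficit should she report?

Percentage rescue is the improvement with treatment divided by the deficit in untreated animals. For escape time, saline J20s trail the non-transgenic mice by 80 − 40 = 40 seconds. Treatment recovers 80 − 60 = 20 seconds, which is half of that gap.

Because J20 mice are hyperactive, escape time could mislead if genotype or treatment changed how fast they move. The distances let us check this. Saline J20s cover 6 m in 80 seconds, treated J20s cover 4.5 m in 60 seconds, and non-transgenic mice cover 3 m in 40 seconds. Each works out at 7.5 cm per second, so speed does not explain the differences. Treated J20s escape sooner because they take shorter routes.

Distance accordingly gives the same result as time: the deficit is 6 − 3 = 3 m, and treatment recovers 1.5 m. The two non-transgenic groups are identical, so the choice of reference group makes no difference, and there is no general treatment effect to subtract.

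With eight mice per group, she should give a confidence interval calculated from per-mouse averages and test the genotype-by-treatment interaction, since group means alone do not establish precision or significance. The estimate she should report is a 50% rescue of the final-day learning deficit, by both escape time and distance.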